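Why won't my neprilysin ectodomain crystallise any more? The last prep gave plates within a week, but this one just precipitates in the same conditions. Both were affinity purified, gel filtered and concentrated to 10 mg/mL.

Most likely the new prep differs in a way that purification didn't remove, and with neprilysin I'd suspect glycosylation first. It varies between cultures, and neither affinity purification nor gel filtration makes it uniform. Next come partly unfolded or aggregated protein from elution, concentration or freezing, and then a changed buffer, missing inhibitor or aged PEG stock.

If you have any old protein, set both preps against the same reservoirs. If both precipitate, replace the solutions and check pH and temperature. Meanwhile, compare them by SDS-PAGE with and without PNGase F. A shifted or broader band that matches after digestion points to glycans, while a persistent difference suggests clipping. Run DLS or analytical gel filtration on the concentrated sample, since aggregates can form after your last column, and compare specific activity.

For a glycan difference, check whether the host, medium, harvest day or any kifunensine or glycosidase treatment changed. Endo H or Endo F1 will trim high-mannose glycans from yeast, GnTI-deficient cells or kifunensine-treated cultures, but won't remove complex ones, for which neuraminidase at least reduces charge variation. For aggregation or low activity, repeat gel filtration into the original buffer, keep only the peak centre and concentrate in short spins, mixing between them. Avoid EDTA, which strips the zinc. A two- to fivefold molar excess of phosphoramidon may stabilise the enzyme, if an occupied active site suits your experiment.

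The best immediate rescue is microseeding from your old plates, so keep those drops even if the crystals look poor. Crush a few in 50 µL of reservoir solution and make tenfold dilutions. Spin the protein hard for ten minutes, remeasure its concentration, and seed drops at 5, 7.5 and 10 mg/mL against 60 to 100% of the original precipitant concentration. A good batch can simply have a shifted crystallisation window.

If that fails, seed into a broad screen while making a fresh prep with controlled glycosylation, and set that one up without freezing it.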